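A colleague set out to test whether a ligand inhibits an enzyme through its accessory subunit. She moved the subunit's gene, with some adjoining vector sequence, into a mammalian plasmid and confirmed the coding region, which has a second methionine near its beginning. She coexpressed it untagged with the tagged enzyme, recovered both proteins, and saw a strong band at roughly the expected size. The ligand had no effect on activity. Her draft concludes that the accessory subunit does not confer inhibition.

This conclusion could deny a function that the construct itself removed. Adjoining vector bases can apparently make a product starting at the second methionine predominate, and it would still copurify and look roughly the right size. She should remove those bases, keep the native second residue, and prepare a deliberate truncation for comparison. On a gel resolving 1–2 kDa, her subunit should run as one band above that control. Only then should she trust a repeated ligand titration. Such remnants are often harmless and the evidence is sparse, but checking is inexpensive.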